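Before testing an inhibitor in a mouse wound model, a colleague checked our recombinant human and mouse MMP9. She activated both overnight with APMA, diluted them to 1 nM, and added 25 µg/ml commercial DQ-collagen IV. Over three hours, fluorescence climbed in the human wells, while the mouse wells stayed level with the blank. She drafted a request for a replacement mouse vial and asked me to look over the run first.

The run does not show that the vial is bad. Her substrate is human collagen IV, which human MMP9 digests well at 1 nM but active mouse MMP9 reportedly does not detectably digest. Two healthy preparations would be expected to give exactly these traces.

She should repeat the check on 25 µg/ml DQ-gelatin, which both enzymes cleave, reading for 30 minutes. Dilution series around 0.25 nM human and 1 nM mouse enzyme will show where initial rate is proportional to concentration. Within that range, she can compare them as (sample slope − blank slope) / enzyme concentration.

Her human wells already show that the collagen lot works. If the mouse enzyme cleaves gelatin, the failure belongs to that enzyme and substrate pairing, and she should keep the vial and test her inhibitor on gelatin. If gelatin also stays flat, activation or protein quality becomes the suspect.

The evidence for this species difference is thin and its mechanism is unknown, so running both substrates side by side is a worthwhile confirmation.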